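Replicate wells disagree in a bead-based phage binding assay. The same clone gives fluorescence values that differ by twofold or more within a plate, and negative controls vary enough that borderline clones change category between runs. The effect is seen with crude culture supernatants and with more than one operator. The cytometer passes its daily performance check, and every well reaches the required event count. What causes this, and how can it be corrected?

The likeliest cause is nonspecific phage binding combined with uneven washing. Crude supernatants contain high, variable phage concentrations plus bacterial debris, so small differences in residual liquid or bead resuspension produce large differences in background. If replicates come from separate cultures, phage yield and display add further variation. Bead clumping, unequal bead numbers, evaporation and sample carryover are the next candidates, and neither the daily check nor the event count excludes them.

One plate should separate these. Dispense a single clarified positive supernatant and a nonbinding phage control into scattered wells, six replicates each at neat, 1:10 and 1:100. Add separate cultures of the same clone and antibody-only wells. If dilution tightens the replicates, phage load or debris is responsible. If only the separate cultures disagree, the problem is production. Scatter at every dilution suggests handling, while edge patterns suggest evaporation and raised blanks after bright wells indicate carryover.

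To correct it, spin cultures at about 3,000 g for 15 minutes and dilute the supernatant in blocker with 0.05% Tween 20, far enough to bring the negative near baseline. Keep the bead stock mixed while dispensing, and bind for an hour in a sealed, shaking plate. Wash four or five times with a fixed magnet time and complete resuspension, ideally on a plate washer. Use antibody master mixes, rinse the probe between wells, and report the median of gated single beads. For production differences, inoculate from saturated starters and standardise the density at helper infection.

If you detect with anti-pVIII, also try adding it at 1 µg/mL directly to the bead/phage mixture and washing only afterwards. On extract-coated beads this can give lower, steadier background across titres, probably because free phage absorb excess antibody. It may not suit your assay, so run the dilution series both ways and switch only if negatives tighten and the positive stays distinct.

Aim for replicate CVs below about 15%. Set each plate's cutoff from at least six negative phage wells, for example their mean plus three standard deviations, and treat clones near it as unresolved. Retest those using PEG-purified phage at matched titres or, if they remain erratic, as soluble fragments.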